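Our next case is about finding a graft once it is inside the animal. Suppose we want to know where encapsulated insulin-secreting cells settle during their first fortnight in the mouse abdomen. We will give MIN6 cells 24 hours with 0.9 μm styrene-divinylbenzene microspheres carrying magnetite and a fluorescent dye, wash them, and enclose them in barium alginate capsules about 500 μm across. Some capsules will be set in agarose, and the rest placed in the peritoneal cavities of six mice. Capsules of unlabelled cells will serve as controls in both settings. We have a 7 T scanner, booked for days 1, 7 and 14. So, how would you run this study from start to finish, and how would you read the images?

We will be detecting iron, which disturbs the local field and darkens T2*-weighted images, so we need the label to stay with the graft. Could the microspheres escape through the alginate? Its pores are roughly tens of nanometres across, and our particles measure 900 nm. Even those released by dying cells will remain trapped in an intact capsule. We can therefore trust the label to mark location, whether or not the cells survive.

We first confirm uptake by fluorescence, wash off free particles, encapsulate, and compare viability and insulin secretion with unlabelled cells. Next we scan the agarose samples with a gradient-echo sequence, choosing an echo time that makes labelled capsules obvious without merging their neighbours. Unlabelled capsules should give little contrast.

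We then implant equal numbers of capsules, say labelled ones in four mice and unlabelled ones in two. On days 1, 7 and 14 we scan the whole abdomen with respiratory gating and fixed settings, using the controls to learn how bowel gas and vessels appear. After the last scan, we record where the capsules lie at dissection and check their fluorescence.

We expect single capsules to appear as dark spots somewhat larger than 500 μm, and clusters as dark patches. We read these as the positions of our capsules, and map them against the organs at each visit to see where the graft settles.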